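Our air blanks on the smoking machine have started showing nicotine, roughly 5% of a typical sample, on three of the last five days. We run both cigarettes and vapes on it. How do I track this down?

My best bet is carryover from deposits in the holders, seals or other surfaces upstream of the pad. Both tar and vape condensate release nicotine long after a run, and vapes can leak liquid into the port. Start with the log, checking whether the three bad days share a port, a preceding product or a missed clean.

Then run one set of blanks, in duplicate, just after the most suspect type of run. Take extraction solvent alone, an unused pad, a pad loaded into a holder but not puffed, a normal air blank, and an air blank drawing charcoal-filtered air. Use your usual puff count. The first stage at which nicotine appears points to the source.

If the unpuffed pad is the first positive, suspect holders or handling. If both puffed blanks are positive and the rest clean, suspect the port and seals. Wash the parts with isopropanol, dry them fully, and replace stained seals and flexible connectors, which absorb nicotine. Keep separate sets for cigarettes and vapes, and change gloves after touching butts or e-liquid. One microlitre of 20 mg/mL liquid holds 20 µg, so an invisible smear can be enough.

If only the unfiltered air blank is positive, you're sampling sidestream smoke or nicotine coming off the enclosure. Clean the walls, empty the ashtrays, check the extraction and fill tanks elsewhere.

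If the solvent or unused pad is positive, look to the bench or instrument. Inject fresh solvent before and after a high standard to check for injector carryover, and improve the needle wash or change the liner if it appears. Otherwise, try fresh reagents, glassware and pads.

Should everything come back clean, take blanks at the start of each day and at every product changeover for a week. Meanwhile, flag the affected batches rather than subtracting such a variable blank, and repeat any low-yield samples, where it could be much more than 5% of the result.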